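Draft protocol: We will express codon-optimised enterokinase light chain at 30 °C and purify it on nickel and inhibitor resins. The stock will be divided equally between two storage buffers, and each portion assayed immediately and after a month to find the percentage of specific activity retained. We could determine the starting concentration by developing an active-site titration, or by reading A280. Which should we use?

Comments: Absorbance lumps working and impaired molecules together, and any such total overstates the useful part. That is probably why this enzyme's apparent kcat can vary severalfold with codon usage and expression temperature, even after inhibitor purification, and why variants must be matched for both.

Your stock may well be overcounted. To distort a comparison, though, the overcount must differ between its two sides. Every sample here descends from one stock with one assigned concentration, which cancels when final activity is divided by initial activity. Titration would leave the percentages unchanged.

1. Read the stock's A280 and divide it.
2. Assay equal volumes at the start and after a month.
3. Choose the buffer that retains the greater percentage.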